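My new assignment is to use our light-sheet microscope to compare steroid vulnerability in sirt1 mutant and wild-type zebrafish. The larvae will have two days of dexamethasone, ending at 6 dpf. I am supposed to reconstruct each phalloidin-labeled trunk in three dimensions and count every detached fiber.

Most people would fix straight from the drug and trust whole-trunk imaging to find the damage. But these fibers look intact despite atrophy gene induction, so better coverage may just give me more intact fibers. An hour at 39 °C before fixation is a workable way to reveal detachment, mild in wild types and greater in the mutants. I can't say whether swimming strain or heat itself is responsible. I'll heat the larvae awake, include vehicle and 28.5 °C controls, count blind, and report susceptibility under heat challenge.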